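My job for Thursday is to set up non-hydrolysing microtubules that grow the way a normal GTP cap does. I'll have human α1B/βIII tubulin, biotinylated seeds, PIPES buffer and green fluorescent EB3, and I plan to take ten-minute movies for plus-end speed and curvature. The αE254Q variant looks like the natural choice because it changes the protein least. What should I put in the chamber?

I can't take a conservative substitution to mean normal assembly. On its own, αE254Q grows about 50% too fast and bends more with EB3, which spoils both my readouts, and it nearly triples nucleation. Switching entirely to αE254N would give me slow growth and segmented EB3 binding. I need both, with Q in the minority, because one part Q to four parts N gives essentially wild-type speed, nucleation and straightness. On Thursday I'll load 2 µM αE254Q and 8 µM αE254N with 1 mM GTP and 40 nM EB3.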